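When dying cells cease to display a marker, counts based on it favour the living. Cultures infected with a fluorescent virus that fuses cells illustrate this. The fused cells eventually die and darken, yet some stay attached as clusters of nuclei. Fluorescence scoring calls them uninfected, whereas looking for their structure recovers them.

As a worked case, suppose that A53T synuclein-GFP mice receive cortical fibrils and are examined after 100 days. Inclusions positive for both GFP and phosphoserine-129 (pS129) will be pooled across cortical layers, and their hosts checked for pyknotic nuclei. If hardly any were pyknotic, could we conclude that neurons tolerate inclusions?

Only marked cells are examined, so deaths among unmarked ones cannot register. The counterparts of the dark clusters are the few inclusions lacking pS129, which often accompany pyknosis for unknown reasons. Tolerance would therefore be overstated. This system also has a second source of false reassurance: inclusion-bearing neurons typically survive about a week, while astrocytes persist for months and hold most late inclusions.

The conclusion requires a recount. Define inclusions by intense, compact or flame-shaped GFP, then assess pS129 and nuclear condensation independently. Keep pS129-negative hosts in both the pyknotic count and the total. Use GFAP and NeuN on adjacent sections to report astrocytes and neurons separately, and include tissue from before day 50, when neuronal inclusions are still common.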